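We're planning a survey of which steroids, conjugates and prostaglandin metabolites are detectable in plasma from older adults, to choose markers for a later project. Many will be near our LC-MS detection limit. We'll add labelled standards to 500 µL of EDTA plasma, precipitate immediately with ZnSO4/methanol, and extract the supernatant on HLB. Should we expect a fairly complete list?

You're taking an inventory after removing a bulky part of the sample. Such removals tend to take some of the target along, and unevenly, because components differ in what they associate with. Soil researchers who wash salt out of a mineral fraction lose organic carbon as well, by amounts that vary from soil to soil.

Your waste is the protein pellet, which can hold bound analytes. Your list may therefore be too short, and you could reject useful markers as absent. Labelled standards can't restore a peak that has sunk into the noise.

You can improve recovery by digesting before you precipitate, probably because this lets the bound molecules go. Give each sample 0.4 mg/mL proteinase K with 5 mM CaCl2, and 15 minutes of vigorous shaking at 37 °C. Resist the shortcut of phosphoric acid, as it can cost you recovery. Then precipitate as planned and apply the supernatant to HLB at roughly 25% methanol. Run an enzyme blank too, so that you can tell whether any new peaks really come from the plasma.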